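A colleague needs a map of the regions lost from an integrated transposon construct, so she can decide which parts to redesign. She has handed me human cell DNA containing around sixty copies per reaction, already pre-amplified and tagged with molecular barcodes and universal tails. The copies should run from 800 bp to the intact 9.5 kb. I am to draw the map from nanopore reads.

Most people would separate sizes first, fearing that short copies will take over and exaggerate the deletions. But that forecast compounds guessed efficiencies, and it is far too gloomy for short, purified PCR rounds. Fractionating could waste scarce molecules. I will run four ten-cycle rounds with ten-minute extensions at 65°C. Between rounds, I will clean with 1.0× beads and carry 10 µl of the 30 µl eluate into fresh mix. I expect enough library material, with bands up to full length, and will fractionate only if long products are missing.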